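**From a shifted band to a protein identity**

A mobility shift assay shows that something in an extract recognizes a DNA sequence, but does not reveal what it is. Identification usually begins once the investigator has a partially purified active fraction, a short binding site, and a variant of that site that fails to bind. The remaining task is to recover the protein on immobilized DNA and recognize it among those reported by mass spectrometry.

Most investigators first compare single pull-downs on wild-type and mutant DNA. Background can then obscure the factor, while its weak binding to mutant DNA invites mistaken rejection.

Use two rounds instead. Incubate half the fraction with mutant beads, then move the unbound material to fresh wild-type beads. Reverse the order for the control, and analyze only the second-round eluates. The opening round reduces nonspecific binders in both halves and depletes the control of factor. Experience with this design is limited, so confirm that activity survives the initial mutant beads and largely disappears after the wild-type ones.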